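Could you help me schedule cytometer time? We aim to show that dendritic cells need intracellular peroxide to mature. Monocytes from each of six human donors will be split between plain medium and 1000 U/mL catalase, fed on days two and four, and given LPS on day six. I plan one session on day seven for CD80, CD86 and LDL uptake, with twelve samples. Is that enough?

Donor variation is what most people would query, but splitting every donor between the arms lets you analyse in pairs. What affects your booking more is that you deplete something around the cells for a week and infer its level within them. That inference treats their own synthesis as fixed, although a week gives ample opportunity to reset it.

With catalase as the depleting agent and surface markers as your evidence, twelve samples could show a convincing fall in CD86. You would credit it to too little intracellular oxidant, and no number of extra donors would reveal that there might be too much.

Under these conditions, expect the oxidant signal in the cells to go up even as peroxide in the medium goes down. The evidence is modest, and increased production is the probable explanation rather than a proven one. Your schedule needs room to establish the direction.

Give each donor six conditions: with and without catalase, each with vehicle, the oxidase inhibitor DPI or the mitochondrial antioxidant MitoQ. Book a pilot to titrate these around 10 µM and 20 nM respectively, looking for reduced CellROX staining in healthy cells. Then book day one, since LDL uptake can shift that early, as well as day seven, with thirty-six cultures each time plus unstained controls. At both harvests, assay supernatant peroxide with Amplex UltraRed and peroxidase, and calculate each donor's treated/untreated ratio of background-subtracted median CellROX. Make your primary comparison whether suppressing intracellular oxidants reverses the loss of CD86.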